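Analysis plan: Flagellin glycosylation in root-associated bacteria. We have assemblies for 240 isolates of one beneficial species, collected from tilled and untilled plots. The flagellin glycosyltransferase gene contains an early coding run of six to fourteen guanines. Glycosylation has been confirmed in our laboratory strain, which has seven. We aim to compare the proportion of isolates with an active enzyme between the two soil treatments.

Frame and function will be scored separately. Otherwise identical genes with seven guanines will be predicted ON, and frameshifted genes OFF. Lengths ten and thirteen will be unresolved and treated as missing in binary analyses. They preserve the frame but add glycines, and a single added residue can eliminate activity. Scoring them ON could create a false treatment difference if they cluster in one soil.

For each treatment, we will report A/N to (A + U)/N, where A is the ON count, U the unresolved count and N the total.

Because such sensitivity is documented for only one enzyme, we will test both lengths directly. Flagellin from several independent isolates per length will be examined by mass spectrometry, beside active and frameshifted controls, with the repeat resequenced from the same cultures. A negative will count only if flagellin itself is detected. Consistent glycosylation will make a length ON, and consistent absence will make it OFF. Disagreement will prompt inspection of other pathway genes. We will then recalculate the comparison.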